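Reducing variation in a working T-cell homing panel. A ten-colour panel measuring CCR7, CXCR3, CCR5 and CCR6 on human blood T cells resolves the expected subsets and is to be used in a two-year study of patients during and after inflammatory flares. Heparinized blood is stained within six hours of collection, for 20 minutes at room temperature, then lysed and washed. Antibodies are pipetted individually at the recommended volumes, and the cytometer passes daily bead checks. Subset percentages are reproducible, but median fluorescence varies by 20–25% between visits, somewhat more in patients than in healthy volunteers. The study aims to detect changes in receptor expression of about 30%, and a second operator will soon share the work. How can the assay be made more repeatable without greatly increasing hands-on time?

I would first standardize the delay before staining and switch to a premixed cocktail. Chemokine receptors internalize and recycle in stored blood, possibly more during flares, so aim to stain within two hours, using a timer and a block at 22°C.

Titrate each antibody to saturation and keep blood and cocktail volumes fixed. Prepare the cocktail weekly once you have checked its stability, adding polymer dyes on the day with their staining buffer. Reserve single lots, and set voltages to fixed bead targets, since passing daily checks does not guarantee constant fluorescence.

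Before starting, have both operators stain split patient samples at one, three and six hours to separate handling from timing effects, aiming for replicate CVs below 10%. If drift persists, normalize to frozen single-donor cells included in each run.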